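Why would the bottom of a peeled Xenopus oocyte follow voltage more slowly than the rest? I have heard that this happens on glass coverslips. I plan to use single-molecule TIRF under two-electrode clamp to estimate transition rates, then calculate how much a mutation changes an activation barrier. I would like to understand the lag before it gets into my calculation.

The membrane that TIRF images is the membrane resting on the coverslip, and it clamps slowly on bare glass but much faster on high-molecular-weight polyethylenimine (PEI). That much is established. The likely explanation is that membrane seals to glass, forcing charging current through a high resistance. PEI probably keeps a wider watery gap open, giving current an easier path.

For you, the danger is that charging could dominate the apparent rates of both constructs, hiding a real barrier difference. The coating works whatever its exact mechanism, and still lets you resolve spots consistent with single molecules and small clusters.

1. Piranha-clean the glass, slowly adding three parts 30% hydrogen peroxide into seven parts concentrated sulfuric acid. Do this only with training, protective equipment and a fume hood, away from organics, and never cap the mixture.
2. Wash copiously and keep the coverslips under water. Immediately before use, blow one dry with nitrogen and mount a cured silicone chamber.
3. Mix saline from 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES. A pH of 7.4 is reasonable.
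4. Incubate the chamber for 30 minutes with 200 mM PEI (about 750 kDa) in that saline. This most plausibly means monomer concentration, or around 8.6 mg/mL. Flush extensively with saline and leave it filled.
5. Shrink the oocyte in hypertonic medium, peel it and lay it on the coating.
6. Clamp near 14°C using steps lasting 0.6 to 3 seconds, and make sure the averaged traces recover the macroscopic response.

Submillisecond control is not assured, so time the underside with di-8-ANEPPS on both surfaces before trusting fast rates. Calculate barrier changes from transitions several times slower than charging on PEI, and obtain the faster rates by cut-open clamp.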